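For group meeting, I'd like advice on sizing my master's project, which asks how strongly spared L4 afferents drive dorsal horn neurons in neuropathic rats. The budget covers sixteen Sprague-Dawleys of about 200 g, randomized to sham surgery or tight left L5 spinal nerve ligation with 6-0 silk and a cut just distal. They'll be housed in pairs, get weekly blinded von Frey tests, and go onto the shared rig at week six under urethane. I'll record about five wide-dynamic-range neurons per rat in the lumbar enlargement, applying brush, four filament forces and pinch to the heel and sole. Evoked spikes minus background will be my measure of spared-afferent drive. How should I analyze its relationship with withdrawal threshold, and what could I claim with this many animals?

We have about eighty neurons but only sixteen independent animals, each with one week-six threshold. Eight per group gives reasonable power for a difference of around 1.5 between-rat standard deviations, and a correlation within the ligated group must reach about 0.7 just to be significant. Pooling groups could produce a correlation simply because surgery shifts both measures.

Before that, can we attribute the spikes to L4? Subtracting background handles steady spontaneous firing reasonably well, and urethane is common to both groups, so neither is our main worry. But in shams, the heel and sole also send input through an intact L5. In ligated rats we assume that route is gone, yet six weeks may let axons in young animals bypass the ligature, bridge a simple cut and follow the distal stump toward the foot. We can't be sure how much skin they would reach, but their spikes would look just like strengthened L4 drive, and finding the silk in place would not exclude them.

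The laminectomy gives us access to remove that route in both groups. Doing so also removes ongoing input from injured L5, which may reduce sensitization, but that seems an acceptable price for a question specifically about L4.

So we keep sixteen rats and cut the left L5 dorsal root in every animal, at a fixed interval before recording. While holding each rat's last neuron, we cut L4 to see how much of the response came through other roots. We fit evoked firing against group, stimulus and their interaction, with neurons nested within rats, then regress log threshold on each rat's mean response, adjusting for group. We could claim a large change in responses to spared input, without separating stronger afferents from greater central gain, and the link to withdrawal would remain exploratory.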